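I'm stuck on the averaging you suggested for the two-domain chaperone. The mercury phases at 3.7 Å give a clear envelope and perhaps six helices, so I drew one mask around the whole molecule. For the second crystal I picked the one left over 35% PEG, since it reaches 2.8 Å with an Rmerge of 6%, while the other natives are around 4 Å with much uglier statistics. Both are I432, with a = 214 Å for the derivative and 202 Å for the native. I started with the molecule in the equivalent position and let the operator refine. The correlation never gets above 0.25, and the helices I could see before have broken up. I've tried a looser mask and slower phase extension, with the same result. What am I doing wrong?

Most likely, the problem is your choice of partner. Going from 214 to 202 Å removes 16% of the cell volume, so the PEG has dehydrated that crystal, and the domains have probably shifted or bent. Refining one operator can't correct that, and averaging misaligned density erases your helices.

Start instead with a 4 Å native whose cell is close, since the molecule has probably changed less. A difference of 1 to 2% can suffice, while a truly isomorphous crystal adds little to averaging but is the right SIRAS partner. Judge quality by I/σ and Rpim, because Rmerge rises with multiplicity. Return to the original mercury map, solvent flatten it, mask around the helices and refine the operator from the equivalent position. Improvement isn't guaranteed, so look for better connectivity and new helices.

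Next, cut out each domain's density separately, using the flattened map if no native helps. Use these as Phaser search models against the 2.8 Å data, larger domain first, then fix it and search for the second. Look for translation Z-scores above about 8 and sensible packing, though a top hit near 6 can be right if it adjoins the first domain. If that fails, suspect an internal hinge, or try a local six-dimensional search around each expected position.

Then calculate phases from both placements, build if both domains are interpretable, and confirm with Rfree. If needed, average in DMMULTI or phenix.multi_crystal_average with a non-overlapping mask and an operator for each domain. Refine the operators at about 6 Å and extend in small steps. Correlations should climb above 0.5, and a domain that stays near 0.25 is misplaced or disordered.

If neither domain places, soak mercury into crystals dehydrated the same way and phase the 202 Å form directly.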